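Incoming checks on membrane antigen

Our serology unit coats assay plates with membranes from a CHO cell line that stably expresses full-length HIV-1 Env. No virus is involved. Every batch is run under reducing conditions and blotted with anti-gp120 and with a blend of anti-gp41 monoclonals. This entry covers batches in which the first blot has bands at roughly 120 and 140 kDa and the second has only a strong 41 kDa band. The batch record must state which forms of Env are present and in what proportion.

1. Enter the bands provisionally as gp120 and putative uncleaved gp160. A blend can react strongly with free gp41 yet fail to reveal precursor, however many antibodies it contains, and precursor can migrate around 140 kDa. Recording both bands as gp120 would then credit the entire upper band to cleaved Env.

2. Probe a duplicate blot for the membrane-proximal external region, using 2F5 at 2 µg/ml after verifying that the construct has its epitope. This is the main test, because gp160 contains that region and gp120 does not. Accept even faint specific staining as support if it marks the upper band and spares the lower.

3. Include parental CHO membranes and known gp160 on that blot. The former expose nonspecific binding. The latter must be visible at a comparable load before a negative result carries any weight.

4. Treat a denatured, reduced sample with PNGase F and blot with anti-gp120. Removing the glycans brings gp120 to about 60 kDa and precursor to about 90 kDa. Confirm that longer digestion changes nothing, since partial products can mislead. Endo H is unsuitable because both species may end up around 90 kDa.

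5. Blot with GNA and AAL at about 2 µg/ml each. GNA tends to prefer mannose-rich precursor, while fucose-binding AAL often prefers gp120 but can bind both. Compare with the parental lane, because host glycoproteins also bind lectins. A difference in sugars does not show that the bands share a polypeptide.

6. After assignment, calculate the cleaved fraction as lower/(lower + upper) from background-corrected, unsaturated anti-gp120 bands. Anti-gp41 signals cannot serve, since they may omit precursor. Record the value as approximate because of transfer, binding differences and shed gp120.

7. Record a mixture of cleaved and probably uncleaved Env if the tests agree. The evidence behind this precaution is limited and comes from virions, so verify it for each cell line and construct. Truncated Env will have different sizes.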